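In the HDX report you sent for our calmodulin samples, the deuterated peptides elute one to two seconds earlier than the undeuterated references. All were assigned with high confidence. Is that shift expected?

Yes, that shift is expected. Deuterated molecules often elute slightly earlier in reversed-phase chromatography because they interact a little more weakly with the stationary phase. The effect is small for amide deuterium, and one to two seconds is also within ordinary run-to-run variation on a cold, fast gradient. It gives no reason to doubt the assignments or repeat the samples.

Uptake is calculated from the mass of the isotope envelope, so the shift doesn't affect your values as long as the whole chromatographic peak is included. If you reprocess the data, keep the integration window wide enough to cover both edges, since the more heavily deuterated molecules can be slightly enriched at the front.

A peptide would only deserve another look if it moved much further than its neighbors, say ten seconds or more, particularly with a poor mass match or distorted envelope. With shifts as small as yours, you can use the results as reported.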